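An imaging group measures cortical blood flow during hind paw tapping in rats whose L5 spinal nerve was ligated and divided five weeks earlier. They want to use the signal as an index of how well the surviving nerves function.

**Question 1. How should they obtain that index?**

They should image once, free the L5 stump, cut it and all regrowth at the original injury, and promptly image again. Only the second signal can be assigned to spared nerves. To confirm the interruption, they should finish by stimulating the sciatic nerve while sampling most of the L5 dorsal root in centrally cut, 30–50 µm filaments. None should respond.

**Question 2. Why is the first operation insufficient if the knot has held?**

Axons can skirt the knot, restoring sciatic conduction by two weeks and reaching the paw in three to four. Dividing a 100 mm path by 4 mm/day gives about 25 days, well before this session. The bypass is initially translucent, so they should search ventral to the suture with a dissecting microscope.

**Question 3. Does subtracting the two images give the regenerated contribution?**

It does not do so reliably. The fresh cut can also stop most spontaneous L5 activity, possibly changing how the cord responds to spared input. They should present both images and state that limitation.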